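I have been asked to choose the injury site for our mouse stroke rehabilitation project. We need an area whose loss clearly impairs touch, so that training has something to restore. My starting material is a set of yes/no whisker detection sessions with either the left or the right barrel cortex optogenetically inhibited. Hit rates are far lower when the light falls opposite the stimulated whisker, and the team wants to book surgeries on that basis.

These hit rates arise from both sensation and willingness to report. Inhibiting one hemisphere can push answers toward "no" when contralateral and "yes" when ipsilateral, so my apparent control may widen the gap. I could be choosing an area that detection barely needs.

Before recommending surgery, I will request contralateral, ipsilateral and bilateral inhibition, each compared with laser-off trials. If the false-alarm shifts cancel bilaterally, the remaining sensitivity loss, possibly much smaller, should inform our choice. Findings differ between labs, so I must verify that cancellation in our mice.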